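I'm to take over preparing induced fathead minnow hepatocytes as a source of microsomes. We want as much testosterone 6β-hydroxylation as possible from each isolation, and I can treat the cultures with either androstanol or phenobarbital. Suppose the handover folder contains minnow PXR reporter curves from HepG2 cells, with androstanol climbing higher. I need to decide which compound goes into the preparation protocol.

The inducer that peaks highest in a reporter need not peak highest in liver cells. These two swap places in zebrafish, and although that isn't established for minnows, it gives me reason to measure before committing. I'll use the reporter for a first guess at concentrations, taking androstanol to about 200 μM and phenobarbital to about 3 mM so that I don't miss a response at the high end. After 48 hours, with vehicle and viability controls alongside, I'll assay hydroxylation. Whichever gives the greater maximum in minnow hepatocytes goes into the protocol.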